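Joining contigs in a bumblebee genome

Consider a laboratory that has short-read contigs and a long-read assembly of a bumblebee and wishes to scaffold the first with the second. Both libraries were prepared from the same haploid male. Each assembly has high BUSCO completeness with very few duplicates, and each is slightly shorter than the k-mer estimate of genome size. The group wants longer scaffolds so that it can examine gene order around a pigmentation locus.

The laboratory can scaffold in the ordinary way. A guide causes false duplication when it holds alternative alleles as separate sequences, as a Supernova megabubbles export from pooled diploid animals does. Those alleles can enter the product even when the starting contigs are clean. Such a project needs one pseudo-haplotype from one individual, checked for leftover copies and purged if necessary.

Here, all the DNA came from one haploid male. There is no second haplotype for either assembly to contain, and the BUSCO scores and lengths agree with that. Selecting a pseudo-haplotype would accomplish nothing, while purging could remove real paralogs or repeats.

Supply the contigs and guide to the scaffolder, then map the reads back and inspect the new joins, especially those near the pigmentation locus. Break any join that the long reads contradict. Record contiguity, total length and BUSCO scores as routine quality control, comparing them with the inputs. If the joins are supported and completeness is maintained, annotate the scaffolds and proceed to the analysis of gene order.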